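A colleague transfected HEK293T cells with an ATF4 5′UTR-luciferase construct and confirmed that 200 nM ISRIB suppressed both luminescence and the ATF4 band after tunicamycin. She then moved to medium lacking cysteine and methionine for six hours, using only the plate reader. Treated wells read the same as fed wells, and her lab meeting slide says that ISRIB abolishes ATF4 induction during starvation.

The slide needs a blot from the starved cells. Under cysteine/methionine starvation, ISRIB can return this reporter to baseline while endogenous ATF4 falls only partway. Agreement after tunicamycin does not carry over. Starvation induces the reporter weakly, leaving little range to reveal a residual response, and luciferase does not track ATF4's own transcription or turnover.

She should run fed and starved cells with and without ISRIB, collect both readouts at six hours, and include tunicamycin with and without ISRIB as the reference for a full block. After checking the reporter's fold induction, she should calculate inhibition separately for each readout as (S − I)/(S − U), where S is starved, I is starved plus ISRIB, and U is fed. The estimate is unreliable if S − U is close to replicate noise.

Both values belong on the slide, with the ATF4 claim resting on the blot. A remaining band is compatible with active ISRIB if the tunicamycin response is blocked. The size of the gap is not established, so she must measure it.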